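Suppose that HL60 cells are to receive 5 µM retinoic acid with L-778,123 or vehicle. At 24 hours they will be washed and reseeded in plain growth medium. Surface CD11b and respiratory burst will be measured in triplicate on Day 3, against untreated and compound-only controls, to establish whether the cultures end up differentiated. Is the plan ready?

An inhibitor that interferes with signal generation can make an active process look idle. In worms, for example, a sulfide donor seems to quench the dye used to detect superoxide. Likewise, L-778,123 suppresses surface CD11b, probably through trafficking, and nuclear lobulation, suggesting a block even while granulocytic mRNAs rise.

The misleading loss of surface markers and burst, however, occurs under continuous exposure. These cells spend their last two days without inhibitor, which allows both to develop, and one day of 5 µM retinoic acid is sufficient induction. Nuclei remain round, but nobody is scoring them. Run the plan as written, and read both assays against the controls in the ordinary way.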